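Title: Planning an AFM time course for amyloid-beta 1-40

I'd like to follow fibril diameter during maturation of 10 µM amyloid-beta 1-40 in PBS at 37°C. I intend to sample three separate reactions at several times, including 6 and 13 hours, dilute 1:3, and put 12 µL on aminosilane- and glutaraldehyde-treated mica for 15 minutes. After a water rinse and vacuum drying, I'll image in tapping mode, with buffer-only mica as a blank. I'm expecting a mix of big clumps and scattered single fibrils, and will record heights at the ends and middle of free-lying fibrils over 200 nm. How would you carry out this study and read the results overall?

Let's start with which fibrils we get to measure. Free-lying ones could differ from those in clumps, particularly if thicker forms are stickier. To erase or reverse a trend, though, that sorting would have to be strong and change with time. Tangling also depends heavily on length and chance encounters, so clumps alone don't imply a different diameter. We can check within the same images by measuring strands that extend from clumps and lie flat on the mica. Heights inside the piles would mostly report stacking.

Next, drying and tapping can lower heights. With consistent preparation and gentle force, those effects should be similar across times, whereas adding protofilaments should change height by roughly a nanometre or more. That is measurable provided the treated mica is smooth, which our blank will show.

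So we can run this as planned. We mix gently before sampling, deposit immediately after dilution, and scan preselected positions. We take height above the adjacent background as our diameter, because the tip inflates widths. At the ends we measure just inside the tip, and we average short stretches so that twist doesn't masquerade as taper. We then compare distributions for each reaction and record clump abundance alongside them.

A consistent rise from 6 to 13 hours would indicate thickening, compatible with protofilament association, and thinner ends would suggest incomplete assembly there. Unchanged heights with longer fibrils or more clumps would indicate elongation or clustering. We report these as dried heights of free-lying fibrils over 200 nm, with matching protruding strands supporting a wider interpretation.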